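A high antibody reading for the blood protein ANGPTL3 looks like plenty of active enzyme inhibitor. Yet the activity belongs to three-chain assemblies, and ordinary assays also count the apparently inactive single chains that seem to predominate in serum.

Likewise, more "plant pathogen" DNA in grass pots looks like more danger to the grass. But the category covers parasites of any plant, and the fungus driving the difference probably lives on moss. Both totals are broader than their interpretation.

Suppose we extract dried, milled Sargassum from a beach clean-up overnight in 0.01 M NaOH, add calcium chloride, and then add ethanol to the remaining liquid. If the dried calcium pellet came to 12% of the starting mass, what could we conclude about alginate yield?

This weight also pools several things under one name, so it will tend to exaggerate the one we want.

| Total | Wanted | Also counted |
|---|---|---|
| Antibody signal | Three-chain protein | Single chains |
| Pathogen DNA | Grass parasites | Probable moss parasite |
| Pellet mass | Alginate | Possibly fucoidan and salts |

Claiming 12% could therefore oversell the process. Comparable sugar kelp pellets can be mostly non-alginate, richer in fucose than mannuronic acid, and overstate yield severalfold. Suspect the same of Sargassum. Unlike those totals, the pellet can also miss its target, because some alginate may escape calcium.

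Report "CaCl₂-precipitated solids, alginate content undetermined". Then hydrolyse both precipitates beside a known alginate, measure mannuronic acid, guluronic acid and fucose, and name and quantify each fraction from those sugars.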